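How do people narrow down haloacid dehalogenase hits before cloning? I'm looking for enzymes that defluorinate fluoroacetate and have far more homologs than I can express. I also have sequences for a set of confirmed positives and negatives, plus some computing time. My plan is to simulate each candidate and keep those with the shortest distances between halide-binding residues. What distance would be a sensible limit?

No dependable limit exists, because active and inactive homologs have overlapping simulated distances. Picking a branch of the tree also fails. Part of what makes a defluorinator lies away from the catalytic site, especially in the tail.

Put your confirmed examples to work instead. Align them with your hits, preserving both termini, one-hot encode the nonconstant columns, and fit a random forest. Clone a diverse set with high predicted probabilities and a few with low ones. The approach has a short track record, so first check it against nearest-homolog predictions on held-out clusters, then measure fluoride release.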